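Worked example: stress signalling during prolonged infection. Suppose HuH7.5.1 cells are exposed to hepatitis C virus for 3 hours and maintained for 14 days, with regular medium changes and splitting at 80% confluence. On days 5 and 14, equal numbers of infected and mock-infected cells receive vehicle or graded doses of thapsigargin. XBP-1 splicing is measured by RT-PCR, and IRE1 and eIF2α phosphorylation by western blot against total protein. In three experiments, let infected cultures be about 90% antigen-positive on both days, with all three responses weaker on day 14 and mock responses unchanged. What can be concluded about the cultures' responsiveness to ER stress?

The infected cultures have become less responsive to ER stress between days 5 and 14. The loss affects both the IRE1–XBP-1 branch of the unfolded protein response and eIF2α phosphorylation, which after thapsigargin mainly reflects PERK.

Thapsigargin blocks the ER calcium pump and so provides a defined challenge that does not depend on the virus. Giving the same doses to equal numbers of cells, with vehicle controls, tests how strongly each culture can respond. Weaker IRE1 phosphorylation and weaker XBP-1 splicing agree across two different methods, and eIF2α extends the finding to a second branch. Normalizing to total protein shows that the blots reflect reduced phosphorylation, and the pattern holds in three experiments.

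The mock cultures respond equally well on both days, so time in culture, routine splitting and a weaker batch of drug do not explain the decline. Infected cultures remain about 90% antigen-positive, so they have not cleared the virus or been overgrown by uninfected cells.

One might wonder whether two weeks of passaging has favoured infected cells that were poor responders from the start. That is possible, since the virus can slow or kill these cells, and antigen staining would not reveal it. It would matter if the claim were that each individual cell had adapted. Here, however, the question concerns the cultures, and a culture is less responsive whether its cells have turned down their signalling or weak responders have become more common. Selection would be one route to the measured change and would leave the conclusion intact.

The dose series describes the size of the loss. A curve shifted to the right indicates reduced sensitivity, while a lower plateau indicates a smaller maximum response. In either case, prolonged hepatitis C virus infection leaves these cultures with a blunted response to a fresh ER stress.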